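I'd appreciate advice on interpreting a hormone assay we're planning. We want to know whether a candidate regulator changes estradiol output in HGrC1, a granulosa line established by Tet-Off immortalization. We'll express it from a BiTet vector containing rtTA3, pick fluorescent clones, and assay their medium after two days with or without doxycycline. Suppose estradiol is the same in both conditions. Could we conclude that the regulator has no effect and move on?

No, because both cultures might contain the regulator. HGrC1 clones carrying these vectors can express without added doxycycline. The likely explanation is tTA remaining from immortalization, although fluorescent picking may also select leaky integrants. What doxycycline does on top of that baseline isn't established, so equal estradiol could simply reflect similar regulator levels.

Before committing to clones, run a small transfection with and without the drug and measure the regulator itself, including parental cells for reference. Repeat this for every clone you eventually assay. Look at the actual untreated level, because expressing everything as fold change hides it.

If a clone has a low baseline and induces strongly, unchanged estradiol does count against an effect under your assay conditions. If it expresses substantially in both conditions, you haven't made an off-versus-on comparison.

Your question can be addressed with continuous expression. So if baselines are high, keep the candidate and compare estradiol per cell in confirmed expressers with a fluorescent-protein-only line taken through the same selection and cultured identically.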